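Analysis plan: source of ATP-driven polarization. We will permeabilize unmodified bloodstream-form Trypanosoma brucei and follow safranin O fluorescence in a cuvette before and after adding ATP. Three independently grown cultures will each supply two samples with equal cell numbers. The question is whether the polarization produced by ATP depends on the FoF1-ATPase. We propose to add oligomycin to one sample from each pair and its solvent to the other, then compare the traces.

A hasty report would credit the enzyme with any fluorescence change after ATP, without showing that inhibiting the enzyme undoes it. The proposed oligomycin addition supplies that evidence.

Oligomycin is a weak probe in a different setting, where growth assays are used to detect partial ATPase loss. Bloodstream cells that keep growing after strong Tb1 or OSCP knockdown show only about a twofold fall in its IC50, against tenfold or more for the ADP/ATP carrier inhibitor carboxyatractyloside. Our cells are unmodified, and we are asking which enzyme generates a signal. A fully inhibitory dose of a direct inhibitor answers that question. Carboxyatractyloside would also reverse the signal, but it would show dependence on ATP import through the carrier.

We will proceed as follows.

1. Suspend each sample in 2 ml of assay buffer containing 5 µM safranin O and 4 µM digitonin. Keep the temperature and instrument settings constant.
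2. Record until the fluorescence is steady, and call this baseline B.
3. Add 1 mM ATP and record the new plateau, P. Polarization draws the dye into the mitochondrion and quenches its fluorescence.
4. Add 10 µg/ml oligomycin to one sample and the same volume of solvent to its partner. Once the oligomycin trace has settled, record the final level, R, at the same elapsed time in both.
5. Calculate the fraction reversed as (R − P)/(B − P) for each trace. A value near one means that the ATP response has been undone.
6. Report the paired values for all three cultures, treating each culture as one replicate. The solvent traces will show how much apparent reversal comes from drift or from the addition itself.

We will use oligomycin as proposed. If it returns the signal to about baseline while the solvent samples stay polarized, we will conclude that the polarization depends on the FoF1-ATPase.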